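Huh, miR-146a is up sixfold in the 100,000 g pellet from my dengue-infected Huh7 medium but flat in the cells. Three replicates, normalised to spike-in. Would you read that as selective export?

Not yet. My first bet would be more material in the pellet. A spike-in corrects for extraction losses, but infected cells can release more vesicles, so you could get sixfold without any change in sorting. Flat cellular levels say little either way, because the exported fraction is usually tiny.

The quickest check is to measure a few abundant miRNAs, such as miR-16, miR-21 and miR-122, in the RNA you already have. Calculate miR-146a relative to those in both pellet and cells. If they all rise together, it's bulk release. If miR-146a stands out, you have real enrichment, provided the mock Ct isn't near the detection limit, where fold changes become unreliable.

The next question is what carries it. That pellet also holds dengue virions, protein complexes and debris from dying cells. On the next run, harvest before obvious cytopathic effect, record viable cell and particle counts, blot for calnexin and include a medium-only control for serum miRNA. Treat aliquots with proteinase K followed by RNase, with and without Triton. Protection that disappears with detergent indicates a membrane carrier. CD63 or CD81 capture, checked for dengue RNA carryover, then helps distinguish vesicles from virions.

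If the enrichment survives and follows the vesicle markers, selective export is a fair reading. For now, I'd call it increased pelletable extracellular miR-146a.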